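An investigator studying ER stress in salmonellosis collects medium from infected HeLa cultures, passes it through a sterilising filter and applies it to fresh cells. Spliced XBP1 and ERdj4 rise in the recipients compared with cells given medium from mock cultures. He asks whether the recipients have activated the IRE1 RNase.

The ordinary splicing assay answers this question. It can mislead in infected cells, where the ligase RTCB may fall and splicing may stay flat despite IRE1 phosphorylation. These recipients received filtered medium, so they are uninfected, and their spliced product shows that ligation works.

Calculate spliced XBP1 ÷ (spliced + unspliced XBP1) and compare it with the mock-medium value from the same time. Score a reproducible, IRE1-dependent increase as RNase activation. No phosphorylation time course is needed. Responses vary among laboratories, so confirm yours with fresh batches of medium and the usual IRE1 knockdown control.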